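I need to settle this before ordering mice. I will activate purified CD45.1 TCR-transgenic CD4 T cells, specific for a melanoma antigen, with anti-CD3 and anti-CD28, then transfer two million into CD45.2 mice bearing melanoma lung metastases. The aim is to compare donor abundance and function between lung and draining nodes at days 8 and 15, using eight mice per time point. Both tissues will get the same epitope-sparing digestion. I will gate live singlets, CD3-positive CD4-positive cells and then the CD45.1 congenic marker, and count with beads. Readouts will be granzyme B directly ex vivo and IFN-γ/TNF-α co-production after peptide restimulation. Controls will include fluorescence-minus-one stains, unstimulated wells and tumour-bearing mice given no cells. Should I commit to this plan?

Let's start with what has to be true for your counts to mean what you want: a donor cell must be equally likely to reach your final gate in either tissue. Digestion could break that by clipping CD4, but yours spares epitopes and is matched, so I'd drop that worry. False CD45.1 events in autofluorescent lung would show up in the mice given no cells.

That leaves the cells themselves. You ask them to be CD3-positive and CD4-positive before asking whether they are donors, and nobody has measured whether they stay that way. Suppose they don't. I know from T cell biology that antigen recognition pulls the receptor and CD3 off the surface, and can lower CD4 too. Your donors all recognize one antigen, and its supply probably differs between lung and node and grows between days 8 and 15. Peptide restimulation adds another round. The most engaged cells could therefore slip out of the gate, making the lung look depleted and dysfunctional.

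Would your controls reveal that? Fluorescence-minus-one stains only locate background, and unstimulated wells would already lack cells that dimmed in the mouse. Plentiful bright host cells would make the gate look convincing. Downregulation is often partial, so the loss might be small, but it would follow the very comparison you care about.

Now, is a donor recovered from lung necessarily in the tissue? Activated T cells lodge readily in pulmonary capillaries, and perfusion clears them incompletely. The initial trapping should have passed by day 8, but lung will still contribute far more vascular cells than nodes do. They could distort both counts and function, and you couldn't identify them afterwards.

I'm fairly confident the design is otherwise sound, so order the mice. Define donors as CD45.1-positive, CD45.2-negative live singlets, then read CD3 and CD4 as measurements within that population. Also inject a labelled pan-CD45 antibody that doesn't block your congenic stains about three minutes before euthanasia, and base the tissue comparison on donors it leaves unlabelled.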